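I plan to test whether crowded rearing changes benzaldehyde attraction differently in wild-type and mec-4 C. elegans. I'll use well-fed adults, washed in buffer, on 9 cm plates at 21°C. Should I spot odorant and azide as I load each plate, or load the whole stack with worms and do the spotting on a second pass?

Best answer: Crowding raises the worry of starvation, but your animals are well fed. I'd look instead at whether all groups are ready when their clock starts. If one lags, a schedule that suits the others makes it seem deficient. Some Campylobacter isolates get labelled as unable to make hydrogen sulfide simply because they haven't blackened the test strip by day three.

Your laggards are the mec-4 worms, which clump for about 15 minutes after washing. Spotting immediately lets wild type use the freshest gradient, so you would probably underestimate mutant attraction. Neither running longer nor ignoring worms at the origin evens that out.

Take the second option, and time it. Give every plate 15 minutes, check that the clumps are gone, then add odorant and solvent. Add azide to both spots five minutes afterward, since azide present from the outset could catch wanderers. Leave all plates equally long, over two hours, and compute your index solely from worms trapped at the two spots.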